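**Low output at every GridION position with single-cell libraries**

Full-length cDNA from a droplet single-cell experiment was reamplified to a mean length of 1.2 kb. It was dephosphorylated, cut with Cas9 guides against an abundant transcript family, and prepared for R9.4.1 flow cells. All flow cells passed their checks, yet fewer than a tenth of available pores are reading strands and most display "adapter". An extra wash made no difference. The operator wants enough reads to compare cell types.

**Likely cause**

Phosphatase removes 5′ phosphates but leaves 3′ hydroxyls. After tailing, these probably join the adapter's phosphorylated strand, leaving the motor-bearing strand unligated. Such adapters occupy pores without delivering inserts. Because they travel with the cDNA, even Short Fragment Buffer cannot wash them away.

Picomoles of ends are approximately 3 × micrograms ÷ mean kilobases. Here, 2 µg carries 5 pmol, which is 25 times the burden in an equal mass of 30 kb DNA.

**Remedy**

Remake the library, giving most care to the first step.

1. Cap the existing ends. Combine 2 µg of cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Hold at 37 °C for two hours, then at 75 °C for 20 minutes, and purify on beads.
2. Apply heat-labile phosphatase for 30 minutes at 37 °C, followed by five minutes at 80 °C.
3. Add 10 pmol of Cas9-guide complex for 15 minutes at 37 °C.
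4. Remove Cas9, which otherwise covers one cut end, with thermolabile protease for 10 minutes at 56 °C. Inactivate for 15 minutes at 70 °C, adapting both conditions to your enzyme. Expect roughly four times the data from this step alone.
5. Add dA tails, ligate adapters, and finish with 0.4× beads and Short Fragment Buffer.

**Confirming the repair**

The adapter state should be almost absent during the first 30 minutes. If it persists, suspect incomplete capping. If pores are mostly empty, suspect too little adapted target. Compare old and new libraries by reads per available pore per minute, and look for reads leaving each cut in both directions. To measure false joins, spike in foreign DNA bearing a guide site and count the fraction of its reads fused to cDNA.

Support for this remedy is limited to abundant human repeats on R9.4.1, so verify it at one position before reloading the rest.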